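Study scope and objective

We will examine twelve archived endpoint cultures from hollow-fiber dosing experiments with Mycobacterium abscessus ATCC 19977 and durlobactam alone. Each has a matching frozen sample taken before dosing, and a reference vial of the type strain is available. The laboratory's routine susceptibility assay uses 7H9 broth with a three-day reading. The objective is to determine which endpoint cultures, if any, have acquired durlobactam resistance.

The primary outcome will be the change in MIC by agar dilution. In this background, PonA1 loss produces an increase of more than sixteenfold on 7H10 at five days, whereas the three-day 7H9 value rises twofold or stays put. Some mutants with intact ponA1 rise four- to eightfold on agar and only twofold in broth. The routine assay would leave both groups within normal measurement variation.

We will fill 48-well plates with 7H10 agar containing twofold durlobactam dilutions from 1 to 128 mg/L, together with drug-free wells. Each endpoint culture will be tested in the same run as its predose sample and the type strain. Suspensions will be adjusted to an OD600 of 0.05, spotted at 15 µL per well and incubated at 37 °C for five days.

The MIC will be the lowest concentration preventing visible growth. Growth at the top concentration will be recorded as greater than 128 mg/L. We will repeat any run in which the drug-free wells fail to grow or the type strain lies more than one dilution from its expected 8 mg/L.

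Fold change will equal the endpoint MIC divided by the predose MIC. For this study, acquired resistance will mean a ratio of at least four that recurs in an independent run. This is an operational definition and carries no clinical meaning. Values of 32 to 64 mg/L will be described as moderate resistance, and values above 128 mg/L as compatible with PonA1 loss.

Resistant cultures may be followed up by sequencing ponA1, but an intact gene will not reverse their classification. Every MIC will be reported with its medium and reading time, without inference about patient response. Where agar shows a confirmed rise and broth shows none, the culture will be classified as resistant.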